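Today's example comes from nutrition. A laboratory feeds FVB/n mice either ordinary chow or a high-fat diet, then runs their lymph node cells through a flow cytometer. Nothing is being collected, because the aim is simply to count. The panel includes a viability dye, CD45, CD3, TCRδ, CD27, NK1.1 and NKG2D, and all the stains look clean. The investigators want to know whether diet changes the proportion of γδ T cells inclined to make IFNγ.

The number to calculate for each mouse is CD27⁺ γδ T cells divided by all γδ T cells. Take live CD45⁺ CD3⁺ TCRδ⁺ singlets as your denominator, and find the CD27 threshold using a tube stained with everything except CD27. Leave NK1.1 out of the definition.

Why ignore such a familiar marker? It earned its reputation in C57BL/6 mice, where it is higher on the CD27⁺, IFNγ-biased population. In FVB/n nodes, as in FVB/n lung, it is higher on the CD27⁻, IL-17-biased population. If the diet expanded those cells, an NK1.1 count could announce a shift toward IFNγ when the balance had moved the other way. Clean staining would give you no warning. NKG2D cannot rescue you, because it favors CD27⁻ cells in both strains.

The evidence for this reversal is still limited, so plot NK1.1 against CD27 in your own files. Remember also that you have counted a bias. To claim a change in cytokine production, stimulate cells from each diet and stain for IFNγ and IL-17A.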